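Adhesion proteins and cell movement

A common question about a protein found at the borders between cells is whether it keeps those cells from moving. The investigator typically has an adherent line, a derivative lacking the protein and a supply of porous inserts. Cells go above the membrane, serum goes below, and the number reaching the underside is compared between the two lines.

Most people first try starving the cells in a flask, trypsinising them and loading them straight over serum. Yet detachment dismantles the junctions being tested, so controls may cross as readily as knockouts and conceal a real effect.

Instead, carry out the starvation on the insert. Seed about 120,000 cells/cm², so that neighbours touch, and leave them for 12 hours with serum-free medium on both sides. Only then move the undisturbed insert over serum. Before believing a negative result, confirm by staining that the controls had junctions at transfer.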